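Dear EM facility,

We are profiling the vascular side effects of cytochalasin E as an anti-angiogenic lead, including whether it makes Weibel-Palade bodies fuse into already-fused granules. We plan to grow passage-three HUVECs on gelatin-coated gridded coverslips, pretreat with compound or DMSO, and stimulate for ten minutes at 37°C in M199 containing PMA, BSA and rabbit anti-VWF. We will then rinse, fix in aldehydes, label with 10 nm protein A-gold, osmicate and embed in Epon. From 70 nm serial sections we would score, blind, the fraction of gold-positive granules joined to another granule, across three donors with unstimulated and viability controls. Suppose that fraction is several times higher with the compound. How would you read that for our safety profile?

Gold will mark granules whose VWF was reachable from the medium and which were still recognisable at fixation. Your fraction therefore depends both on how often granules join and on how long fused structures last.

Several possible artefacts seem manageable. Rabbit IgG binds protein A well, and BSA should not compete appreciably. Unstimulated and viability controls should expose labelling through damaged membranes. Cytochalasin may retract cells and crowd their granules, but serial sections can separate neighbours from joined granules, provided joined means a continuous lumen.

What else could hold a granule in the fused state? The anti-VWF meets living cells and can cross-link cargo as it emerges. Control cells have an actomyosin coat to help push VWF out, but cytochalasin E removes that help. An obstruction that controls overcome could thus become severe in treated cells, leaving plugged granules into which others might fuse. Slower emptying from the drug alone need not have that effect. Including antibody in both arms does not cancel such an interaction, and every treated sample in your plan receives the combination.

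I would read the increase as an effect of compound plus antibody, with a real risk that it would vanish without the label. Since circulating blood does not normally contain this antibody, that distinction decides its relevance to safety. Run DMSO and compound each with and without antibody during the ten-minute stimulation, and identify fused granules with anti-VWF and gold after fixation, without permeabilising. Attribute extra joining to the compound only if it persists in the antibody-free pair.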